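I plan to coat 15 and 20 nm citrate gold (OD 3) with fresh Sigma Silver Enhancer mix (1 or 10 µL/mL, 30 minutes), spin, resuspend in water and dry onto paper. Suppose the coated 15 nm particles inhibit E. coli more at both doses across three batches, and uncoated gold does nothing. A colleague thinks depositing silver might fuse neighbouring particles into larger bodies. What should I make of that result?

I'd start with how much silver it would take to join the particles. Gold at OD 3 contains roughly five trillion 15 nm particles per millilitre, or two trillion 20 nm particles, putting neighbours about 600 to 800 nm apart. Enhancer diluted a hundredfold to a thousandfold should supply shells of a few nanometres at most. Silver can readily bridge particles packed on a surface, but in suspension they would first have to collide and stick. Citrate repulsion opposes that, and so little enhancer should add too little salt to overcome it. Extensive fusion therefore seems unlikely, especially at the lower dose. Clustering during drying could occur, but loose clusters retain much of their surface. Easy resuspension and a spectrum without a broad new long-wavelength band would reassure me.

Next I'd consider what equal OD actually matches. It gives approximately equal gold mass, so the 15 nm preparation has roughly 2.4 times as many particles and a third more surface area. The same silver supply is spread more thinly over more surface, which should favour release of antibacterial silver ions. That is a natural explanation for a size effect, although it would not show that each small particle is more potent.

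I'd also wonder whether the spin biases the comparison. Smaller particles pellet less readily, so losses would tend to work against the 15 nm advantage. Residual soluble enhancer could contribute to inhibition, but with comparable supernatant removal it has little reason to favour the smaller particles consistently.

I would take the result at face value: at equal starting OD, silver-coated 15 nm gold makes the more inhibitory paper, with activity coming from the silver treatment and the advantage probably coming from greater exposed area. Fusion is an unlikely explanation, and I would simply report the sizes as gold core diameters.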